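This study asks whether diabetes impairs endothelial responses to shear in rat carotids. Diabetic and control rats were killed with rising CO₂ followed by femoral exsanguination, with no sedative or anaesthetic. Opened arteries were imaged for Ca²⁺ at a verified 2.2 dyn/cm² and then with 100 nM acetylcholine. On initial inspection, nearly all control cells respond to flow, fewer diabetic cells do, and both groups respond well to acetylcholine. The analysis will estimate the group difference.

Weak flow responses with preserved acetylcholine responses can be an artefact of euthanasia with certain pentobarbital products, such as Pentoject. These animals received CO₂ and no barbiturate, so that explanation does not apply and the analysis will proceed as usual. We will calculate the percentage of cells responding to each stimulus per rat, and compare groups with the rat as the experimental unit, reporting differences with 95% confidence intervals. A reduction confined to flow will be interpreted as impaired flow-evoked signalling associated with diabetes.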